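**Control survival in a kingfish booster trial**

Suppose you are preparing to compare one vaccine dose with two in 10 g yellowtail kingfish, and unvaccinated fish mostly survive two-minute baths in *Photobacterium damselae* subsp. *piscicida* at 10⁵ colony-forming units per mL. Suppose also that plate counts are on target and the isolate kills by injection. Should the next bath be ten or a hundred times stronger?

Neither increase is likely to rescue the trial. From 10⁴ to 10⁷ colony-forming units per mL, brief baths kill some intact kingfish without any consistent rise in mortality.

**Cause.** The bacterium has trouble passing through skin and mucus. Once a small wound lets it in, mortality climbs with concentration and is high in the strongest baths.

**Remedy.** Obtain ethical approval for a tail cut. Anesthetize each fish, make one scalpel cut of 1–2 mm on the tail, and give the two-minute bath. Find the working concentration with a dose series in cut, unvaccinated fish from the booster trial's cohort. Where wounding is not allowed, titrate an intraperitoneal injection instead, remembering that tanks can disagree at low doses and that a high dose can kill vaccinated fish.

**Interpretation.** Either route can miss a booster's effect at the skin, and the reliability of wounded immersion as a measure of vaccine protection is not established.

**Next action.** Amend the protocol to include the cut, then redo the dose finding.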